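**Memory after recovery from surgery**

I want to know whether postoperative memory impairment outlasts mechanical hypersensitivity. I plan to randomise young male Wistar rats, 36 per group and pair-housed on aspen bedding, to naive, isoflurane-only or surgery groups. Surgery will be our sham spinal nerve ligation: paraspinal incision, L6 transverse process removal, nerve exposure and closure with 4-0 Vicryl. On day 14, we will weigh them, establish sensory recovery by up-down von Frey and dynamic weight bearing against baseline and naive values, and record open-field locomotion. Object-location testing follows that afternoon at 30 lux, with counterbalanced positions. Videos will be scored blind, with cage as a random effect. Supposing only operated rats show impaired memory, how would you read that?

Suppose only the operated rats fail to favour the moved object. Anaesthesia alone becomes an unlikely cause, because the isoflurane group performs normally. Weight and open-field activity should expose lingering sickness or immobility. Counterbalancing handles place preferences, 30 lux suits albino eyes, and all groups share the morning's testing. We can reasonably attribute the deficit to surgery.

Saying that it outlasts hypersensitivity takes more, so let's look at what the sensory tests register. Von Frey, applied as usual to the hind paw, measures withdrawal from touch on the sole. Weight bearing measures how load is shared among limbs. What could remain abnormal while both look normal? The up-down sequence hovers around the force that first provokes withdrawal, so we never learn how strongly the rat reacts to something already painful. We would have evidence against allodynia while leaving hyperalgesia untested.

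Whether that gap matters with an unligated nerve is something only experiments can tell us, and we have just a little evidence so far. After nerve exposure with transverse process removal, rats can still overreact to strong forces on the operated-side paw at day 14, even though threshold and weight bearing are normal. Laboratories' results are mixed, so we should check this in our cohort. If it holds, we would be testing memory in animals that are still hypersensitive.

I would therefore attribute the deficit to surgery without yet saying that it outlasts hypersensitivity, and add one measure. At baseline and just after object-location testing, we apply ascending filaments up to about 100 g, five times each, scoring intensity from 0 for no response to 4 for licking or biting. We then compare operated and naive rats on the change in area under the curve above each paw's preoperative threshold. The stronger claim stands only if the confidence interval rules out a meaningful excess.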